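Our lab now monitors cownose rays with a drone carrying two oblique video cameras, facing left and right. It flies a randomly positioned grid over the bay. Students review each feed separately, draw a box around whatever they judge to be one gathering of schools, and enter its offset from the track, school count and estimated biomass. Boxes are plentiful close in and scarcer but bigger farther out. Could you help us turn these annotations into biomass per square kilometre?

A gathering under the drone appears in both feeds and earns two boxes. Farther out, perspective crowds schools together, and a reviewer draws one box around them all. You can therefore get fewer, bigger boxes without losing a single ray. A detection function would interpret this as missed animals and inflate biomass, even with box size in the model.

Base your choice on what the boxes contain. Divide ground distance into bands of equal width, and graph the total number of schools and total biomass in each. If possible, return to the video and locate every school separately. Resample flight lines to judge whether a real decline could be hiding in the scatter.

If both graphs form a plateau, make its outer edge w and use a strip transect. Divide the biomass inside by 2w times the length flown, then check that a smaller w gives much the same density. If the graphs slope downward, tighten the strip or model detection of individual schools.

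Rays swimming deep remain invisible, so describe the result as relative abundance.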